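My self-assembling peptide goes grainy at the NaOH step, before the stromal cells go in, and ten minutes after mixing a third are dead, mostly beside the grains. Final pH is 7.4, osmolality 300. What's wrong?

My best bet is the NaOH step itself. RADA16-type peptides such as PuraMatrix assemble into compact clumps when neutralized in advance, and these probably kill nearby cells even at pH 7.4.

If yours is PuraMatrix, drop the NaOH. Dilute sonicated 2.5% stock to 1.6 to 2.0% in 10% final sucrose, then gently mix with an equal volume of cells in Hanks' balanced salt solution, whose salt starts gradual gelation. Stay at 0.8 to 1.0% final peptide, since weaker gels hold poorly and 1.2% or more harms cells. The pH will be 4 to 5, which mesenchymal stromal cells tolerate for an hour. For culture, the usual method also works: suspend cells in 10% sucrose, mix quickly with the peptide and immediately add medium, changing it two or three times within 30 minutes to clear the acid.

Don't rescue a grainy batch by sonicating it. Viability recovers, but the material won't stay on a beating heart even if it clings to a slide, probably because it must finish assembling in place.

If yours is another peptide that needs neutralizing, consider these too:

- The base is too concentrated or mixes too slowly, trapping alkali or acid in the grains. Use 0.1 M instead of 1 M, added in small portions with immediate mixing, and allow for the extra volume. Don't overshoot and correct with acid, because the grains may persist.
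- Mixing breaks the setting gel into fragments. Lower the peptide concentration, keep salts out until the end, and fold cells in with a wide-bore tip.
- The stock contains aggregates that seed the grains. Check it under the microscope, then sonicate it in a bath for 20 to 30 minutes, or try a fresh vial.

To tell these apart, neutralize two cell-free aliquots containing phenol red, one as usual and one with dilute base. Pink or yellow spots around grains indicate uneven pH. Grains with uniform color in both suggest premature assembly.

Whichever you change, repeat the live/dead stain at 10 and 60 minutes, alongside cells in saline. Include a cell-free gel, since peptide aggregates can bind dyes and resemble dead cells.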